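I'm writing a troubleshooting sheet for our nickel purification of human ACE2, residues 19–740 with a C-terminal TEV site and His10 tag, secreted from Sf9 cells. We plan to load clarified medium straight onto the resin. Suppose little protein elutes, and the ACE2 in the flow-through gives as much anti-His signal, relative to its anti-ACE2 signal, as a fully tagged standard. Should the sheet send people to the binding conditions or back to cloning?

Send them to the binding conditions.

There is a reason to pause with this construct. In Sf9 culture, the full ACE2 ectodomain uses its carboxypeptidase activity to remove its own C-terminal His tag. When that explains a poor prep, the flow-through contains ACE2 that an antibody to the protein sees well and anti-His sees poorly. The answer then is the T371W pocket mutation, or 1 mM EDTA during culture if active enzyme is required.

In your scenario, however, the unbound protein is as well tagged as the standard. It passed through the column with its tag on, and protecting an intact tag cannot improve capture.

Work through the ordinary causes. Insect medium is acidic and can contain components that compete for nickel or strip it from the resin. Exchange the supernatant into binding buffer at about pH 7.5–8, keep imidazole low during loading, and check that the resin is charged and has enough capacity. Keep the construct, and reload the saved flow-through onto fresh resin after the buffer exchange.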